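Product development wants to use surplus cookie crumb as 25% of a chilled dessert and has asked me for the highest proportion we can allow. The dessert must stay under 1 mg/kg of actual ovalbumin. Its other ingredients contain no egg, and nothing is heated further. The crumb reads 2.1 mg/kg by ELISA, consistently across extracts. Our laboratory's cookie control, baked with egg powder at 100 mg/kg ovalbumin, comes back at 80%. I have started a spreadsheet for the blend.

That 2.1 comes from extracting baked crumb and comparing it with standards that never went through our oven. It represents only part of the ovalbumin, and my whole blend calculation depends on which part.

The permitted fraction is the dessert limit divided by the crumb's true content. Using 80%, I would get 2.6 mg/kg and allow 38% crumb. However, recovery in the same cookie can drop to roughly 35–40% at trace levels, however well extracts agree. The crumb would then hold 5–6 mg/kg, allowing only about 17–19%.

At the proposed 25%, the crumb's own limit is 4 mg/kg. It fails if recovery is below 2.1/4, about 53%. That is credible, so the crumb stays on hold. The low figures come from a single kit and recipe, with no established cause, and I cannot approve a formulation on them. Here is my plan.

1. I will bake an egg-free blank and references near 2, 4, 8 and 20 mg/kg, spreading a diluted egg premix through the raw dough.
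2. I will weigh the cooled cookies and divide ovalbumin added by that mass to get each true concentration.
3. I will extract every level several times in the same run as the crumb, then divide mean reading by true concentration. One factor is acceptable only across levels where that ratio is flat.
4. Otherwise, I will calculate content as c1 + (y − y1)(c2 − c1)/(y2 − y1). Here y is the crumb reading, y1 and y2 are the reference readings around it, and c1 and c2 are their true contents. If the crumb falls below the lowest reference, I will not extrapolate.
5. I will check the curve against an independently made 4 mg/kg reference. The 25% recipe goes ahead only if the crumb reads below it by more than the measurement uncertainty.
6. I will set the maximum fraction at 1 mg/kg divided by the upper uncertainty bound of the crumb's content, confirming any revised recipe with a reference at its own crumb limit.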